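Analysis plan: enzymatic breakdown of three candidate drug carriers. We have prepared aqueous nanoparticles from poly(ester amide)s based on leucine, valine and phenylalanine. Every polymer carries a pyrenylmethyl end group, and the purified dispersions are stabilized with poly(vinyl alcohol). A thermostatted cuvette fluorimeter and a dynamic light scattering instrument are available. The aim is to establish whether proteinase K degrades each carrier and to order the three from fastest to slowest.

The primary outcome will be the time at which the pyrene band ratio peaks. We will not look for the fall expected when pyrene leaves a hydrophobic core. Intact particles of this type already read about 0.61, much like water, and hydrolysis raises the ratio to roughly 0.67–0.69. Because it can subsequently slip back, a single endpoint cannot distinguish early from late degradation.

1. Prepare replicate cuvettes containing about 6.5 µg/mL particles in water. Take every reading at 37 °C, since late values can depend on the protocol.
2. Excite at 339 nm and scan 350–450 nm in fine steps, with excitation and emission bandwidths of 2.5 and 5 nm. Calculate R = I(387 nm)/I(376 nm), checking for small shifts in the maxima. Record R(0) for intact particles.
3. Establish each polymer's direction and range of response with a hydrolysed control, using 2 mM NaOH for 24 hours at 37 °C. The supporting evidence covers few polymers, so this check is required.
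4. Add proteinase K to 167 µg/mL, retaining enzyme-free controls. Verify that neither enzyme nor base shifts R immediately.
5. Read every few minutes initially, then regularly until R levels off. Allow anywhere from about an hour to about ten hours for a peak, and longer if necessary.
6. Calculate ΔR = R(t) − R(0). A rise absent from the controls, typically 0.03–0.08, will count as evidence of degradation. Our working threshold of three replicate standard deviations is reasonable but unvalidated.
7. Rank the carriers by peak time, with the earliest being fastest. We will neither convert R into percent degraded nor interpret its decline as recovery.
8. Follow the scattering count rate in parallel at fixed detector settings. Roughly a third may remain at the peak, which therefore does not mark completion. Disregard late size estimates from noisy correlation functions, and confirm chain cleavage by mass spectrometry.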